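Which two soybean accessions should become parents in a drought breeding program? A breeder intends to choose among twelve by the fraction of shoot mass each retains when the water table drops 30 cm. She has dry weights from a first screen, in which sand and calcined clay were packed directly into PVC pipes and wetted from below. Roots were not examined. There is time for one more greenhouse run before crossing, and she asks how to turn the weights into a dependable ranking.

Start with what produces each weight. Let M be an accession's healthy, well-watered shoot mass, and let r be the fraction it retains under drought. Ideally, controls weigh M and droughted plants weigh M × r, so their ratio gives r.

The container can also affect growth. In bare PVC, wick-watered soybean can be stunted and shallow-rooted. Write this effect as a multiplier, a for controls and b for droughted plants. Then:

Observed ratio = (M × r × b) / (M × a) = r × b/a.

The container cancels only if b equals a. That cannot be assumed, since shallow roots may matter more when water lies deeper. Nor need b/a be equal across accessions. A badly stunted control could even make an accession look tolerant. The existing weights cannot separate r from b/a, and more bare pipes would only estimate the same mixture more precisely.

The remedy must therefore be built into the next run.

1. Sleeve all pipes with polyethylene, including borders, even though selection uses shoots alone. Leave the lower ends open to preserve wicking.
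2. Use a clay product shown to carry soybean to maturity in good health. If none has been, grow extra lined plants to maturity before accepting the ranking. A clay can wick well yet cause necrosis or early death, adding another unknown multiplier.
3. Randomize replicated accessions within both treatments, and lower the drought water table after establishment.
4. Check rooting depth in a few controls. If they are stunted, examine the sleeves and clay, followed by moisture near the surface.
5. Divide each accession's mean drought mass by its mean control mass. Select parents using that ratio, its uncertainty and their control growth.

Support for the sleeve effect comes from just one soybean system, and its cause and magnitude are unsettled. Adding replicated bare pipes in both treatments would let her estimate a and b herself. Until then, the first ranking is provisional.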